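Blend something that changes with enough that doesn't, and the change all but disappears. Kidney cells missing the signalling protein Rac1 overactivate a contraction switch, RhoA, during the stage just before division. Grind up a whole culture, however, and the activity can seem ordinary, because few cells are at that stage. Any measurement that mixes an active minority with everything else runs this risk.

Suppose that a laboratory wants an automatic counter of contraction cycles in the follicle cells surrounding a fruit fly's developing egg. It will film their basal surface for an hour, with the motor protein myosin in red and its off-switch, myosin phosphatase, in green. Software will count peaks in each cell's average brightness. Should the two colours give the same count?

Averaging over a cell does to places what grinding a culture does to stages. The active minority is now the patch where myosin gathers. There is a further twist, since protein that merely travels from elsewhere in the measured area adds nothing to the average. Expect about nine red peaks and few convincing green ones, inviting the mistaken verdict that phosphatase has no beat.

In this tissue it has one: phosphatase shifts toward the myosin patch in each cycle, while the amount across the basal surface scarcely varies. The software should locate the patch from the time-averaged red image, fix a small box there away from cell borders, and count green peaks in that box, displaying the whole-cell trace beside it for comparison.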